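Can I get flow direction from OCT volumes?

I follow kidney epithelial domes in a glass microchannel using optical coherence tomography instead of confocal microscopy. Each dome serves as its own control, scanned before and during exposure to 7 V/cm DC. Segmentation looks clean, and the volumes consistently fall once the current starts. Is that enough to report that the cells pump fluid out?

No, because the field also makes the monolayer migrate, which can deflate domes despite inward pumping, probably by damaging their rims. Changing instruments cannot remove that effect. Titrate LY294002, a PI3K inhibitor, until migration stops (try 25 µM, as excess reverses it). Preincubate for an hour and keep perfusing it. Track the surrounding cells by phase contrast, keep only domes whose neighborhoods move no more than shams, and compare them with drug-treated shams. Expect inflation. Claim only a direction, since evidence is limited and the drug could affect pumping.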